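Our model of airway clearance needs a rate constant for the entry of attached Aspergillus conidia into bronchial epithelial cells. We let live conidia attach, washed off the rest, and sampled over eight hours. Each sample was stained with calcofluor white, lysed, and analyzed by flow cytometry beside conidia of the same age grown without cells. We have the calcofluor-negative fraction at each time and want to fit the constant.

The usual approach fits the negative fraction as though it were uptake, but that fraction also includes external conidia that stain poorly after exposure to epithelial cells.

If attached conidia enter at a constant rate k, the fraction still outside is exp(−kt). If a fraction b(t) of those stain brightly, the observed bright fraction is b(t)exp(−kt). Taking logarithms gives:

Apparent rate = k − ln[b(t)] / t.

Weak staining thus produces a positive rate even when k is zero. Age-matched controls cannot correct it, because they measure b without the cells that lower it.

Repeat the series with prelabeled conidia and constant serum. Fix each sample, mark membranes with fluorescent wheat germ agglutinin, and record confocal z-stacks through the cells. Score only fully enclosed conidia as internal, and calculate f = internal / (internal + surface-bound). Then fit f = 1 − exp(−kt), checking that the curve fits and that few conidia detach.

Evidence on the size of the staining error is narrow, so compare these fractions with your flow values before reusing any of them.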